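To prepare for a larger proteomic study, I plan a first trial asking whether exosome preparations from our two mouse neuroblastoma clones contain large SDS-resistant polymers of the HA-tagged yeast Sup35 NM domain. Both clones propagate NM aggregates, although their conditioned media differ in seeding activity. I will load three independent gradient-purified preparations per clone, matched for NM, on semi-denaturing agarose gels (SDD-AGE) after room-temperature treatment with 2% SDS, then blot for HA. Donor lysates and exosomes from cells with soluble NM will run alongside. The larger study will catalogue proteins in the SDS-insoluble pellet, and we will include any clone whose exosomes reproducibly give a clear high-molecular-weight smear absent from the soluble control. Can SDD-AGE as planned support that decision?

The decision requires that polymers in the preparations reach the blot as a smear, and that soluble NM does not produce one.

The NM first has to survive purification. Free aggregates can sediment with vesicles, but the gradient reduces that carry-over. Any remainder would matter for proving that polymers lie inside exosomes, whereas the present question concerns what the preparations contain, and the same kind of material will enter the proteomics.

Next, the NM must be released. At 2%, SDS dissolves vesicle membranes and disrupts most ordinary protein complexes, while Sup35 NM amyloid withstands it at room temperature. Polymers should therefore emerge without being converted to monomer. Concentrating soluble NM in vesicles, or trapping it in lipid and detergent, might conceivably create slowly migrating material, but exosomes from cells with soluble NM undergo the same handling and test that possibility.

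In the gel, SDS-resistant NM polymers are expected to enter the agarose and migrate well behind the monomer. Very large assemblies could stay in the well, and transfer or HA detection could be poor. The donor lysates provide known aggregates on the same blot, so a general technical failure would be recognisable. The HA tag also distinguishes NM from other large vesicle components.

The difference in seeding activity could reflect vesicle number, NM content, polymer size or uptake. Matching for NM removes the difference in total loading, and three independent preparations test reproducibility. Even if the stronger seeder carries shorter polymers, the criterion is unaffected, because it asks for a clear smear in each clone without ranking their activity. A clone with only small oligomers or traces of polymer could be missed, but it would also be a poor source for a study of large insoluble material.

The last step is from smear to pellet. SDD-AGE does not measure sedimentation yield or identify associated proteins, but large polymers that survive SDS are the species expected to pellet on ultracentrifugation in that detergent. The screen thus selects for the property the larger study needs.

SDD-AGE as planned can support the decision. The trial should go ahead, with inclusion of any clone that reproducibly gives a clear high-molecular-weight smear absent from the soluble control.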